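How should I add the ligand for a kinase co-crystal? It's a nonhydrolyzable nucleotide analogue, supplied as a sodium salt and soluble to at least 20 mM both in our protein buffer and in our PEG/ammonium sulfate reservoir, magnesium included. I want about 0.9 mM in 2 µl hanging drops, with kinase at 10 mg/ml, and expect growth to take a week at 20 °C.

Turnover during that week would worry most people, but you have chosen an analogue that resists it. Adding concentrated ligand to a salty drop also raises the question of whether it stays dissolved. Trouble comes when a compound depends on an organic solvent that mixing dilutes away. Hydrophobic inhibitors in DMSO can precipitate and prevent crystals for this reason, and may need a Cremophor EL, ethanol and PEG 400 vehicle instead.

Your ligand has no such dependence. It dissolves unaided in both halves of the drop, at over twenty times your target. Make an ordinary 10 mM stock in protein buffer, mix 1 µl kinase with 1 µl reservoir, add 0.2 µl stock and seal the well.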